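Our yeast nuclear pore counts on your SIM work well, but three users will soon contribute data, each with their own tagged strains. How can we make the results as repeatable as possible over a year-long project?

Give everyone one shared reference strain and have them grow, prepare and image it alongside their own strains in every session. Reporting counts both raw and relative to that reference lets you separate biology from user or instrument drift.

Ideally, use the same nucleoporin, fluorophore and genetic background throughout, since different tagged nucleoporins can give consistently different counts, even when equally bright or in the same subcomplex. Where tags must differ, establish a wild-type baseline for each alongside the reference, because the offset is hard to predict. Then divide each mutant's result by that of an identically tagged control from the same experiment, and compare those ratios between users.

Write down your current protocol, including medium, temperature, harvest density (say OD600 0.4 to 0.6), any fixation and time until imaging. Streak fresh from frozen stocks, and use 1.5H coverslips with the same mountant and oil. Save an acquisition preset for each fluorophore, and check beads and laser power monthly and after servicing.

Freeze the reconstruction settings, software versions and counting script, then analyse blind with agreed rules for cell cycle stage and exclusions. Aim for three independent cultures on different days, with 50 to 100 nuclei each, treating cultures as the replicates. Keep raw files so everything can be reprocessed together.

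Before starting, have all three users prepare and image the same culture. If they disagree, swap slides to distinguish preparation from imaging. Then plot the reference count after every session, and investigate whenever it leaves the range established in your first five or so runs.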